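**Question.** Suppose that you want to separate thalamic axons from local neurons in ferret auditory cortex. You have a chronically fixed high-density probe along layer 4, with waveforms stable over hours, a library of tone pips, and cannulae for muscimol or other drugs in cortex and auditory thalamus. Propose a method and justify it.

**Model answer.** Drift during infusion is the familiar concern, but a fixed probe with stable waveforms largely removes it.

The harder issue is using an inhibitor to divide two interacting populations. If it affects both, its whole effect is still ascribed to one. A blocker of bacterial sulfide production can even increase the gas, probably by also inhibiting enzymes that consume it.

Cortical muscimol might similarly reach thalamic axons, through feedback or terminal receptors. Accepting only unaffected units would then misfile axons as local cells.

In mouse visual cortex, these axons can lose roughly 80% of their firing. Results are inconsistent between labs, so for ferrets this is a suspicion to test. I would average each unit across channels and seek a brief spike followed by a widespread peak lasting over 1 ms. I would then give cortical muscimol and look for residual firing beside almost silent neighbours. Finally, I would silence the auditory thalamus with tetrodotoxin, which should stop genuine axons, and leave units with conflicting evidence unclassified.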